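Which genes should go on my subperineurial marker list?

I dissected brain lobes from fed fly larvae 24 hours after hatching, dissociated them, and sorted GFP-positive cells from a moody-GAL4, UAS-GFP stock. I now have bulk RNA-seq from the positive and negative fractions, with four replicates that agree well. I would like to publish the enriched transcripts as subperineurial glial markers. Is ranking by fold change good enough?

Best answer: First find out which cells you sorted. In lobes of this age, moody-GAL4 marks most subperineurial glia and also nearly half of neuropil glia. The sorter collects both, so an astrocyte or ensheathing transcript could top your ranking in every replicate.

That proportion rests on limited evidence, so measure it in your stock. Cross the driver to UAS-histone-RFP, reproduce your age, food and temperature, stain for Repo, and image complete lobes. With RFP hidden, classify each glial nucleus by shape and position as surface (separating subperineurial from perineurial), cortex or neuropil. Then reveal RFP and calculate two fractions:

- Coverage is the labeled nuclei of a subtype divided by all nuclei of that subtype.
- Specificity is the labeled subperineurial nuclei divided by all labeled nuclei.

These describe the starting tissue, since cell types may survive dissociation unequally.

For now, call your list "transcripts enriched in moody-GAL4-expressing cells" and name the populations included. Before calling any transcript a subperineurial marker, locate it by in situ hybridization, or sort again with neuropil expression blocked by a verified GAL80 line.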